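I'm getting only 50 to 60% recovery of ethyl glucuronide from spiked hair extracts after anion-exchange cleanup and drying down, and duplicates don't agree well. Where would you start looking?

I'd start with losses on the cartridge, since uneven flow or incomplete elution would explain both symptoms. One experiment will locate the problem. Spike blank hair extract in triplicate before cleanup, into the eluate before drying, and after reconstitution. Add EtG-d5 only at the end, and run a matching solvent standard. The step across which the EtG/d5 ratio drops is your culprit, while a low raw area in the last spike means suppression. Also analyse the flow-through, washes and a second elution from the first set.

These are the causes I'd consider, likeliest first:

1. EtG is breaking through during loading or washing. It needs to be ionised, and salts compete for the sorbent. On a strong mixed-mode exchanger, condition with methanol and water, load a neutral to slightly basic aqueous extract at no more than 1 mL/min, and keep acid out of the washes. Aminopropyl needs an acetonitrile-rich load instead.

2. Elution is incomplete. For a 60 mg strong exchanger, use two 1 mL portions of fresh 2% formic acid in methanol, soaking for a minute each. Weak exchangers usually need ammonia.

3. Ion suppression is masquerading as low recovery. Add a methanol wash on the strong exchanger, inject less, or increase retention on the LC column.

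4. The residue isn't redissolving. EtG isn't volatile, but it can be left on the tube wall. Dry under gentle nitrogen at about 40 °C, then vortex and sonicate in 100 µL of aqueous mobile phase, rinsing the walls well.

If the cartridge remains erratic, try graphitised carbon cleanup, or inject the filtered water extract directly if sensitivity allows.

For real samples, add EtG-d5 before extraction. A steady 60% is usable if corrected precision is within about 15% and you reach your required quantification limit. Spikes don't test release from the hair itself, so check that with an authentic positive sample.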